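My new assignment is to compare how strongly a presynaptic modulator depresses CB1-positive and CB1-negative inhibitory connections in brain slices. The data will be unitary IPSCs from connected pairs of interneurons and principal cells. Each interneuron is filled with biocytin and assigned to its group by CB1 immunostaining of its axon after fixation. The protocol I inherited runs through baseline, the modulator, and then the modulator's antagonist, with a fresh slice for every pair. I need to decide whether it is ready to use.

The thing to check is whether identifying a connection disturbs the measurement that follows. That happens when an unknown input is typed with a long application of WIN-55,212 before the test drug. WIN is lipophilic and clears badly, so the second drug meets a synapse that is still depressed. In that design I would use a two-minute pulse under fast perfusion and wait for recovery.

Here the identity comes from staining fixed tissue. No cannabinoid drug touches the living slice, so there is nothing to clear, and adding a WIN screen would only spend recording time.

I will run the protocol as written. I will record a stable baseline, apply the modulator until its effect settles, and divide the mean amplitude in the drug by the baseline mean, counting failures in both. Recovery in the antagonist will argue against rundown. I will watch series resistance throughout, have the staining scored blind to the physiology, leave out pairs whose axons cannot be scored, and compare the ratios between groups.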